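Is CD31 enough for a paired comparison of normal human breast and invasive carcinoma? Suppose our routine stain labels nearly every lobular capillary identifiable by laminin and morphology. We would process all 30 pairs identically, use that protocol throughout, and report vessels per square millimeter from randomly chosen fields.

Yes. Trouble arises when normal lobular capillaries stain for CD36 but escape detection by CD31. Since invasive carcinoma vessels are CD31-positive, the tumor's apparent gain is then too large. Results vary by lab, which is why each should check its stain against independently identified capillaries.

On your premise, that check is satisfied. CD31 already finds nearly everything that laminin and morphology reveal, leaving no appreciable shortfall for CD36 to recover. Go ahead with your routine stain on all 30 pairs and compare the densities as usual.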